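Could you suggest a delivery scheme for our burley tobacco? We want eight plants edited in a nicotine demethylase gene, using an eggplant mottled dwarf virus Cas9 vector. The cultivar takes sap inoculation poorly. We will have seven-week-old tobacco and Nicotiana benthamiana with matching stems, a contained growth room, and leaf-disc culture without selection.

You will need a graft, and so must decide which partner receives from which position. It is natural to follow the phloem towards a growing tip, but arrival is only the start for something that replicates, and flow alone may not predict its reach.

That reasoning would make your burley the scion, where tobacco gets only about a third of the editing it gets as the rootstock, probably because infection is less extensive.

Put the tobacco underneath. Decapitate it, keeping several leaves and buds, and insert a wedge of N. benthamiana. Heal for seven days at 27°C and 80% humidity, then rub vector sap onto two scion leaves. About five weeks later, sequence young, symptomatic tobacco leaves and culture the best. Expect the edited fraction of plants to be about half the leaf value, apparently because infected cells regenerate poorly. At 50% indels, eight plants take about 32 regenerants, so raise 45.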